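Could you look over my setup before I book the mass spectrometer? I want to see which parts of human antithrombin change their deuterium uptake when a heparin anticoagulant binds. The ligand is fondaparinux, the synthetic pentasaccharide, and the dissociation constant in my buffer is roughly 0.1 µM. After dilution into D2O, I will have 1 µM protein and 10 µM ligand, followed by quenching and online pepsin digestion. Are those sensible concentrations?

Yes, keep the tenfold excess. Saturation can cause trouble with long, unfractionated heparin, where one chain collects several proteins, spreading protection and costing peptides. In that case, people start near five proteins per chain and titrate, though success varies between labs. Your pentasaccharide accommodates one antithrombin, so limiting it would only shrink your signal.

1. Check occupancy after dilution. The bound fraction is free ligand divided by the sum of free ligand and Kd. With about 9 µM free, that is 9/9.1, or 99%.
2. Preincubate the complex, and prepare a ligand-free control in identical buffer.
3. Label both in triplicate for 10 seconds, 1 minute, 10 minutes and 1 hour, then quench and digest them identically.
4. Check in the first deuterated runs that coverage and spectral quality hold up in the bound state.
5. Compare uptake peptide by peptide against replicate variation.

Antithrombin changes conformation when this ligand binds, so expect some differences away from the contact site. Map them onto the structure before calling any of them direct contacts.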